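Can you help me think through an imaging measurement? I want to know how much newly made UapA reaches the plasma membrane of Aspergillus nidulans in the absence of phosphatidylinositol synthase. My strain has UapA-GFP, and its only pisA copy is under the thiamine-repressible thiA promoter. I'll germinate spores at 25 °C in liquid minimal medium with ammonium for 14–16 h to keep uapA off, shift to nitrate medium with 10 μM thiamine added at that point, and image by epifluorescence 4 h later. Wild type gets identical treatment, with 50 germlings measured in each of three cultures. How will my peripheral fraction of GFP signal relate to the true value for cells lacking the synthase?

Imagine that UapA-GFP outlines the mutant almost as well as the wild type, all three cultures agree, and you wrongly conclude that delivery does not need the synthase. The wild type would have shown that derepression and imaging worked, and even a fall in pisA mRNA would have looked reassuring. Neither tells you whether the enzyme and its product were gone when UapA was travelling.

That points back to when the thiamine goes in. For 14–16 h your germlings make PisA and stock their membranes with phosphatidylinositol. Thiamine stops new synthase being made, but removes neither the existing enzyme nor the lipid. UapA expression starts at the same moment, so it begins moving through an essentially normal secretory pathway. To approximate absence, both enzyme and lipid would have to fall steeply within the first hour or two. Four hours at 25 °C allows only roughly one doubling, so dilution might halve the enzyme, and what remains keeps making lipid. Unusually fast turnover could help, but you have no reason to assume it. UapA delivered early will also still count as peripheral signal at the end. This problem is likely even with perfectly tight repression.

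Your peripheral fraction will therefore probably lie near wild type and overestimate the true value if delivery depends on the synthase. If it does not, the values could agree, but this experiment cannot tell those cases apart.

Add thiamine during the ammonium phase, from inoculation if the spores still form usable germlings, or otherwise roughly 8–10 h before the shift, and keep it in the nitrate medium. Confirm depletion at the shift by measuring tagged PisA or, better, phosphatidylinositol, and include the same strain without thiamine. Check that depleted cells remain alive and still make UapA-GFP, so that general decline is not mistaken for a trafficking block.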